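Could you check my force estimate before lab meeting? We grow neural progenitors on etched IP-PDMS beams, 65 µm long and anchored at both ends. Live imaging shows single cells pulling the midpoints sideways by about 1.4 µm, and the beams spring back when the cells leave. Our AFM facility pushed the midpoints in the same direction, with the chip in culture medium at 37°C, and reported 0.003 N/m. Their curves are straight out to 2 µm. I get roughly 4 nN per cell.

Your estimate stands. The main danger with slender printed beams arises when stiffness is measured in air and then applied to a submerged culture. Immersion alone can soften them about sixfold, so the forces come out far too high. Your facility measured in warm medium, which means its number already describes the beam your cells pull on.

Go ahead with F = kδ. A stiffness of 0.003 N/m is 3 nN/µm, and multiplying by 1.4 µm gives 4.2 nN. That deflection lies within the straight part of your curves, and the loading direction and position match. The recoil you see supports reading it as elastic bending caused by the cell.

Repeat the multiplication for each cell, then report the mean and spread together with the calibration conditions. Apply no immersion factor. If someone calculates a stiffness several times lower from the modulus, keep your measured value, because models without prestress can fall that far short for this kind of beam even when it is wet.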